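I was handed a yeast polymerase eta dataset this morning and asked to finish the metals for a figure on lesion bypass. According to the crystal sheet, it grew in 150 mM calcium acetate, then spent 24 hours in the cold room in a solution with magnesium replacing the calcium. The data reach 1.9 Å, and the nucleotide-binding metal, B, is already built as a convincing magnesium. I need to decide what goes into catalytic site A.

Ordinarily I would copy B's assignment, but B can exchange completely while A stays mostly calcium. I will therefore start A at 0.7 calcium and 0.3 magnesium, cap their sum at one, and refine it independently of B, with B-factors near those of its ligands. That starting ratio rests on thin evidence from another polymerase, so I will also try the reverse and check convergence. Then I will look for a calcium anomalous peak, trusting its absence only if sulfur or phosphorus shows up. The figure label can wait until then.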